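Mast cells in a marrow culture can pick up fluorescent antibodies meant for quite different cells, probably because their granules bind them. Leaving the antibodies out gives a reassuringly dark control, and the mast cells are misidentified. Substituting irrelevant antibodies reveals the stickiness.

The general trouble is that removing an ingredient removes all its ordinary properties along with the interesting one, which then gets credit for everything.

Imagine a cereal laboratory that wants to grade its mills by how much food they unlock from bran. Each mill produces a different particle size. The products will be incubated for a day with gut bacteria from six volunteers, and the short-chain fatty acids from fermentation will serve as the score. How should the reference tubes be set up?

A tube without bran would resemble that dark control. Bran is both a meal and a scattering of solids, and any response to the solids would be scored as unlocked food. As it happens, even inedible particles can modestly boost acid production, finer ones more, and a full day in 5% glucose need not erase the difference. The finest mill could therefore be flattered. The reason is unproven and results differ among laboratories, so this one should check.

It should add washed glass beads matching each mill's particle size, at several loads from 0 to 500 mg per 2 mL. All these tubes need the same dissolved glucose, because starving bacteria would reveal little. Comparing beads with bran at similar surface area should indicate roughly how much of a mill's lead needs a nutritional explanation.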